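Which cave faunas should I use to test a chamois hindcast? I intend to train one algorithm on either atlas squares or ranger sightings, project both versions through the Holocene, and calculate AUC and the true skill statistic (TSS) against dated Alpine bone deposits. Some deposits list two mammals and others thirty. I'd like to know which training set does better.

Best answer: People usually discard species-poor deposits as unreliable absences and expect sharper discrimination, but that can backfire. For hartebeest tested against Holocene African fossils, it lowers specificity, TSS and AUC and tends to raise sensitivity and precision, while differences among training sets persist. Chamois are untested, so treat a decline as possible. Score every deposit, then rescore the same predictions as you raise the minimum species count stepwise to between five and ten. Publish the whole series, with prevalence, and prefer the training set that stays ahead within each cutoff.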